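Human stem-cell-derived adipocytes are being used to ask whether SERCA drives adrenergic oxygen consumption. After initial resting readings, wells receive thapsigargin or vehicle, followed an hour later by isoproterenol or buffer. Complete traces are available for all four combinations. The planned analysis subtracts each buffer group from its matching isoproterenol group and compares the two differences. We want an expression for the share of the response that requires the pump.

The thapsigargin-plus-buffer group is being treated as background, which assumes that the drug's own effect persists on top of stimulation. It need not.

Let all wells start at B. Isoproterenol alone raises respiration by R. Thapsigargin raises resting respiration by S and lowers the stimulated peak by L. The drug-only level is then D = B + S, and the treated peak is P = B + R − L.

The planned subtraction gives P − D = R − L − S, so apparent inhibition is (L + S)/R. Even when the peak loses nothing, this reports S/R.

Subtracting the pre-drug rate instead gives P − B = R − L, which contains no S. Therefore, using group means:

L/R = 1 − (P − B)drug / (P − B)vehicle.

Take B, D and P from each stimulated well, report D − B separately, and infer dependence only if P − B falls without toxicity. The size of S is uncertain in human cells, so read it from these traces. If L is near zero, check for a ceiling with FCCP and confirm with SERCA2 knockdown.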